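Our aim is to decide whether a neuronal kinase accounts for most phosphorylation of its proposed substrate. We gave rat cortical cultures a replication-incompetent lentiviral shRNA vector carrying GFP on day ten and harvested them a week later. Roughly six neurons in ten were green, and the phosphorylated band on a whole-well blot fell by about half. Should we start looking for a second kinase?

Maturing neurons build a hyaluronan-rich coat that appears to keep vector from otherwise transducible cells. If a fraction f is transduced and each loses a fraction d of its signal, the blot retains approximately 1 − fd. With f = 0.6, even complete loss leaves 40%, so untransduced neurons could explain most of your band.

Raise f before invoking another kinase. Add fresh hyaluronidase at a final 30 U/mL with both knockdown and control vectors, leaving it for at least 48 hours. Recount and blot after seven days, checking that enzyme alone leaves phosphorylation unchanged.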